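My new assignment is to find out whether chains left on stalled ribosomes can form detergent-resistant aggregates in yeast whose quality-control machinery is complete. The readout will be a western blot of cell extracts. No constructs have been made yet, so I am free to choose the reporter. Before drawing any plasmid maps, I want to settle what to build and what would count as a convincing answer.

If I could delete LTN1, an ordinary reporter would do. With Ltn1 present, I must remove the lysines it ubiquitylates, giving Rqc2 more opportunity to add alanine-threonine CAT tails.

My instinct is lysine-free GFP with twelve rare arginine codons. But that gets tailed without showing aggregates in plain extracts. GFP accumulates poorly once its lysines are gone, perhaps because it misfolds. So my main decision is to pick a carrier that tolerates the substitutions, and Protein A ZZ does.

I will give ZZ an HA tag and turn all its lysines into arginines, choosing yeast-preferred codons to prevent unintended stalls. The tag and junctions must lack lysines too. Next come a hammerhead ribozyme and in-frame GFP, with no stop along the way. Self-cleavage creates the stalling end. An ordinary nonstop message would bring lysines back through its translated poly(A).

I need four plasmids: lysine-containing and lysine-free, each with or without a stop ahead of the ribozyme. The stopped pair gets blotted first. Similar carrier-sized bands let me continue, whereas a much fainter lysine-free band makes the carrier suspect.

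Aggregates sediment at 16,000 g, so I will clear for just five minutes at about 1,000 g, boil in SDS and transfer the stacking gel along with the rest.

The stalled chain with lysines should mostly disappear. Without lysines, I expect little crisp monomer, a smear of tailed chains just above it and aggregates far higher. I will record those smears separately and disregard any discrete full-length fusion from uncut mRNA. Both smears should vanish without RQC2.

If only tails appear, my fallback is proteasome inhibition plus immunoprecipitation, though that perturbs proteostasis. I must see aggregates in untreated cells before trying to reduce them.

The evidence is only qualitative, and the two designs differ in both carrier and stall. I will therefore test any departure alongside the complete ZZ-ribozyme construct.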